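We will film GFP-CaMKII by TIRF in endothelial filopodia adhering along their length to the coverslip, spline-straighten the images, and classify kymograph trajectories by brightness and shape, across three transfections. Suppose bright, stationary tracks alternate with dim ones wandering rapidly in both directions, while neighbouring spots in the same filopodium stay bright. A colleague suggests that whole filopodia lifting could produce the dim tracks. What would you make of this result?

The telling detail is that neighbouring spots in the same filopodium stay bright while the dim tracks appear. TIRF excitation falls off over roughly 100 nm from the coverslip, so even a small lift could dim a molecule considerably, and the colleague's suggestion is physically reasonable. However, lifting a whole filopodium would raise all its molecules, and their tracks would fade together in the kymograph. That is not what happens here.

For movement to explain the result, the filopodium would have to bend sharply and repeatedly between adjacent spots, which is implausible for a stiff actin bundle adhering along its length. Lifting also fails to explain the shape of the tracks. A bound molecule carried upwards would fade at about the same position along the axis, and would not start wandering rapidly back and forth past stationary neighbours.

Binding and release account for both features. An immobile molecule concentrates its photons in one spot during each exposure. A diffusing one smears them along the filopodium and can sample positions farther from the glass, so it looks dimmer.

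I would read the result as CaMKII switching between a bound, stationary state and a freely diffusing one. The bright neighbours already provide the internal control for lifting, and classification by brightness and shape can go ahead as planned. Filopodial actin is the likely anchor, although the tracks themselves do not identify the binding partner.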